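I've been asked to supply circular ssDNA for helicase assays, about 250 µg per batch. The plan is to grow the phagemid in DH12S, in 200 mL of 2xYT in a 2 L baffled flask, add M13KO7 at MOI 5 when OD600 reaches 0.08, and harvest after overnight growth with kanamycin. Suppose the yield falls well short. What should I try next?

My instinct would be to raise the dose, but at MOI 5 almost every cell present should already be infected. What stands out is how few are present. I'd be leaving most of the work to generations that don't yet exist. If a process runs down as cells divide, late arrivals add little, and pushing the founders harder doesn't increase their number. I can't be sure that is the mechanism, but it tells me which variable to test.

At 0.08 I'd be infecting about an eighth of the cells available at 0.6. That could cost me several-fold, and I might waste a week making stronger helper stocks.

With this strain and helper, ssDNA yield can track the initial count of infected cells, so my next move is to infect later. Other labs' results are mixed, so I'll compare small cultures infected at 0.08 and 0.6, both at MOI 5, and run digested particles from 1 mL of each on a gel. If the effect holds here, the later infection should give a clearly stronger band. Then I'll infect the full 200 mL at 0.6 with about 5 × 10¹¹ pfu and keep it undiluted overnight, since expanding it could lose everything.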